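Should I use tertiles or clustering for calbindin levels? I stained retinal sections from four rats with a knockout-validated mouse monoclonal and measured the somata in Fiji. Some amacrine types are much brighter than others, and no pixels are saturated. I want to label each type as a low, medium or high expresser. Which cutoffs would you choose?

Check the order before choosing any cutoffs. Even a specific antibody can detect its protein unevenly across cell types, so your dim cells could be bright with another reagent. Co-stain with a rabbit calbindin antibody, preferably against a different epitope. Measure both signals in the same independently drawn outlines, subtract background and rank the types separately with each. Trust differences that agree in direction across rats and are much larger than the disagreement between antibodies. Where they conflict, report only labeling intensity until an antibody-free measurement settles it.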